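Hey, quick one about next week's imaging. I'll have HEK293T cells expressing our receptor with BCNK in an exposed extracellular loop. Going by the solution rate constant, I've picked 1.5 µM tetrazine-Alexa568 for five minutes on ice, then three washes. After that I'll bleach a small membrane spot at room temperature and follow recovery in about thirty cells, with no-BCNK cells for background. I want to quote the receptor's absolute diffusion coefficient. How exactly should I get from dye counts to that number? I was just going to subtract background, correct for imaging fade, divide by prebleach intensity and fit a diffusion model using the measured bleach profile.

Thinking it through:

Ordinarily I would expect photobleaching recovery to give a diffusion coefficient without any conversion from dye counts to receptor numbers. The most plausible threat here is that a solution rate constant overestimates labelling on a cold cell surface, leaving many receptors dark. But that would multiply the prebleach and recovery signals by the same fraction, which cancels on normalisation. The coefficient comes from distance and time, so incomplete labelling costs precision. To bias it, the dye would have to favour receptors of a particular mobility, and an exposed loop gives me little reason to suspect that.

Could something else supply the recovery? Continued labelling is unlikely after three washes. Alexa568 is charged and crosses membranes poorly, so intracellular BCNK should stay essentially unlabelled, and the ice suppresses uptake during the reaction. Trafficking can resume at room temperature, but should usually be slow compared with diffusion into a small spot. The no-BCNK cells account for dye sticking. They miss incorporation at endogenous amber stops, though I expect that to contribute little beside an overexpressed surface receptor. Diffusion during the bleach could distort an assumed spot size, but you are already measuring the profile.

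None of these looks strong enough to change the analysis, and I am fairly confident you can go ahead as planned. Subtract background, divide by the background-subtracted unbleached reference trace to correct fading, and normalise to the prebleach level. Use the first postbleach profile, with distances in micrometres, as the initial condition for two-dimensional diffusion, and fit the coefficient and mobile fraction for each cell. Then summarise the roughly thirty estimates and their spread. The result, in square micrometres per second, is the absolute lateral diffusion coefficient of the mobile surface receptors at room temperature, with no correction for labelling efficiency needed.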